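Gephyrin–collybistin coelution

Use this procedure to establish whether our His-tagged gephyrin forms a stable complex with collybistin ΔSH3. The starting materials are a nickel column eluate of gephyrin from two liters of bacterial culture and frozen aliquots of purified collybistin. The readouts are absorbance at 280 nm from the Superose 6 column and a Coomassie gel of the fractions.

1. Save gephyrin's roughly 1.2 MDa oligomers and its trimers separately. Trimers in buffer alone give no column-stable complex, despite the SH3 deletion.
2. Combine each pool with collybistin, with and without Folch I brain lipids dissolved in 1% dodecyl maltoside, at about 17 µM per component. Oligomers or lipids enable assembly, and both together work best.
3. After 30 minutes on ice, spin and inject. Keep 0.01% detergent in lipid runs to preserve micelles.
4. Check the void for both proteins against matched single-protein runs, since lipid alone shifts collybistin.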